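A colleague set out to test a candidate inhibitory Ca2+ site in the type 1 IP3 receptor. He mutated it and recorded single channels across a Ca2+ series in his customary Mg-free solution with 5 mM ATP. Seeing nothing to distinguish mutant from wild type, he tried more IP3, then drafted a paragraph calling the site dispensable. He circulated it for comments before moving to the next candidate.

An IP3 receptor's Ca2+ response curve depends on free ATP, and saturating ATP can give normal and inhibition-defective channels the same falling limb. His conclusion is therefore premature, and extra IP3 was no remedy. He should repeat the comparison with 100 µM ATP, close to its roughly 150 µM EC50, at 1 µM IP3. Measured free Ca2+ should reach 300 µM, with replicates concentrated where wild-type activity drops. Peak activity should suffer little. The 5 mM condition belongs alongside the new one, to show whether any difference depends on ATP.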